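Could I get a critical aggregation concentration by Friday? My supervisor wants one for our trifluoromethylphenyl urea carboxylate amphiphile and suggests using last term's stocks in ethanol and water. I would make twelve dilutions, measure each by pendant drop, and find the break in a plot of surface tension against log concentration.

Those bottles might no longer match their labels. Over weeks in this solvent, a salt of this type converts from aryl CF₃ to COOH, presumably through hydrolysis, and the parent can become undetectable in solution. Even a clean break in my plot could belong to another compound. Before diluting anything, I will check purity and compare each stock with the original solid by high-resolution negative electrospray, looking for a loss of 23.998 Da. I will use only stocks that pass, and replace the rest from verified solid on the day.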